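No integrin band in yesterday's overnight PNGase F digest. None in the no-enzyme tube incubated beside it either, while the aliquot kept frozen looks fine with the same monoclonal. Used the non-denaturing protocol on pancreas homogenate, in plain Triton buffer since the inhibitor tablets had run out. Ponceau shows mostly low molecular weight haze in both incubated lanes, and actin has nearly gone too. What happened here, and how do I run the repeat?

Pancreatic proteases almost certainly digested your sample. The loss of actin and the low molecular weight haze show general proteolysis, and the no-enzyme tube clears PNGase F of blame. Those two tubes can't be rescued.

Repeat from the frozen aliquot using the denaturing protocol, once you have inhibitors. Thaw on ice with 2× cocktail, 1 mM fresh PMSF or AEBSF and 5 mM EDTA, plus 0.1 mg/mL soybean trypsin inhibitor if available. Immediately bring about 20 µg of protein to 0.5% SDS and 40 mM DTT, and heat at 95 °C for 10 minutes. Cool, add reaction buffer, fresh inhibitors and NP-40 to 1% to protect the enzyme from SDS, then digest for one hour at 37 °C. Omit DTT if your monoclonal needs non-reduced integrin, as many do.

Run an unincubated aliquot and a no-enzyme control alongside, and check the Ponceau before spending antibody. If the incubated control still degrades, homogenise fresh or snap-frozen tissue directly into hot 1% SDS, then dilute to 0.5% or less before adding NP-40. Should you need native digestion, immunoprecipitate the integrin in the cold with inhibitors and wash well first.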